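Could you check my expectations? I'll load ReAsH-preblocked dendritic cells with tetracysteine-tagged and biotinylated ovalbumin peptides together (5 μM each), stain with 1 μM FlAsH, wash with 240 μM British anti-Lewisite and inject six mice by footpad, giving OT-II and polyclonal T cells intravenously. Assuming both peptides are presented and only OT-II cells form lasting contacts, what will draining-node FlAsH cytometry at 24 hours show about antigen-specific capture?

If OT-II cells turned green, polyclonal cells stayed dark, and you still drew the wrong conclusion, I would look first at what carried the dye. FlAsH can bind endogenous dendritic cell proteins, and T cells take up membrane material during lasting contacts. The biotinylated peptide could sustain those contacts by itself, so the polyclonal control cannot distinguish tagged peptide from transferred background. However, ReAsH preblocking occupies many of those sites, and the dithiol wash strips weakly bound dye. The remainder would have to rival the peptide signal in the transferred material. That seems unlikely, since much of the background is intracellular, whereas cognate peptide-MHC is concentrated at the synapse. Identically stained cells loaded with only biotinylated peptide would measure this contribution.

The other concern is losing the real signal. British anti-Lewisite can strip FlAsH from its tag, but 240 μM is in the usual washing range for a good tetracysteine motif, with wholesale removal more typical of millimolar concentrations. Competition between equimolar peptides might roughly halve tagged loading if their affinities are similar. Peptide turnover will dim it further, but the dye complex is stable, and naive T cells will scarcely have divided by 24 hours. These effects should limit brightness without reversing the comparison.

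I would expect a modest FlAsH shift or positive subset among OT-II cells, with polyclonal cells in the same node staying near background. The signal should be much dimmer than on the donor dendritic cells and concentrated among activated, CD69-positive OT-II cells. Gate on singlets, exclude dendritic cell conjugates, and set the threshold with similarly activated OT-II cells lacking FlAsH. That pattern would support antigen-specific capture, although FlAsH reports only the tagged peptide and does not by itself show whether it remains on MHC.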